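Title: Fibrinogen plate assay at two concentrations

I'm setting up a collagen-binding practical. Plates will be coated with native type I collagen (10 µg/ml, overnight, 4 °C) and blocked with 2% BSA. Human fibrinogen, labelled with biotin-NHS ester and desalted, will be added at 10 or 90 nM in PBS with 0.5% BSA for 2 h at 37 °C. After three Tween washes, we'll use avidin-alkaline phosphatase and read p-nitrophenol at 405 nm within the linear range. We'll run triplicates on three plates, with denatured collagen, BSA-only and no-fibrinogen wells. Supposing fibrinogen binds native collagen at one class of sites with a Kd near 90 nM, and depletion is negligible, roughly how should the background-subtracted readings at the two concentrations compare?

Avidin-alkaline phosphatase detects the biotin on bound fibrinogen, so within the linear range the corrected absorbance is proportional to the number of occupied sites. For one class of sites without depletion, fractional occupancy is the concentration divided by the sum of concentration and Kd.

Could the biotin itself create the binding? Ordinary NHS labelling adds small groups to a few lysines on a 340 kDa protein, and collagen has no biotin-binding site. Any slight general stickiness is suppressed by the BSA and Tween and largely removed by background subtraction. Both concentrations also use the same labelled preparation, so signal per molecule cancels in the ratio.

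At 10 nM, occupancy is 10/(10 + 90), or 0.10. At 90 nM, it is 90/(90 + 90), or 0.50. After subtracting the BSA-only wells at each matching concentration, the 90 nM reading should be **about five times** the 10 nM reading, for example 0.50 against 0.10. Students will see that ninefold more fibrinogen gives only fivefold more signal because the sites are beginning to fill.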